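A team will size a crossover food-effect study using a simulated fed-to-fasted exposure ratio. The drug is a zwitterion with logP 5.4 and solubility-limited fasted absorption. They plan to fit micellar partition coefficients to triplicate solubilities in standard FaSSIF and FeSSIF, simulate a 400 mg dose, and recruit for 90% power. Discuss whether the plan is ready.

A good answer notes that the ratio rests on constants borrowed from incomplete imitations of a body fluid. Partitioning varies with the makeup of each phase, so an omitted component can bias everything calculated downstream.

These media omit fatty acids. If fasted solubility is consequently too high, so is fasted exposure. The predicted food effect shrinks, and the team may recruit too many volunteers if the aim is to detect a difference, or too few if it is to show equivalence.

The plan needs a check first. Oleic acid can roughly halve fasted solubility for a lipophilic zwitterion, and raise or lower fed solubility depending on pH, although the evidence is limited to one compound. Measure matched media with and without oleic acid and cholesterol, using 0.53 and 0.027 mg/mL for fasted and 6.5 and 0.72 mg/mL for fed. Fit the two pairs separately, and calculate the ratio and sample size from each before fixing recruitment.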